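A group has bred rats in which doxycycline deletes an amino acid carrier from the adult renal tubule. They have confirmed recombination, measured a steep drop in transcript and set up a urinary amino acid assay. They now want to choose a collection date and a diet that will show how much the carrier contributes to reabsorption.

Excretion equals filtered load minus reabsorption, so a large leak appears only when load exceeds the remaining capacity. That capacity depends on protein.

Deletion stops new supply, but tubular cells survive with their existing carriers. If synthesis stops at time zero and decay is first order, the fraction remaining is 0.5^(t/h), where h is the protein's half-life. Losing 90% takes about 3.3 half-lives, which means weeks for a stable carrier, however quickly its mRNA falls. Three decisions follow.

First, wait. Provisionally induce on days 0–10, boost on days 28–30 and collect at five weeks.

Second, measure protein where the work is done. Cortex reabsorbs most amino acids and can lose a carrier more slowly than medulla. Immunoblot their membranes separately, seeking about 0.9 in cortex for one minus the normalized knockout-to-control ratio.

Third, raise the load to use up spare capacity. Compare isocaloric normal and high-protein diets after a week of adaptation, matching age at induction.

The timing is borrowed from sparse mouse evidence, so check rat cortex at two, four and five weeks before committing.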